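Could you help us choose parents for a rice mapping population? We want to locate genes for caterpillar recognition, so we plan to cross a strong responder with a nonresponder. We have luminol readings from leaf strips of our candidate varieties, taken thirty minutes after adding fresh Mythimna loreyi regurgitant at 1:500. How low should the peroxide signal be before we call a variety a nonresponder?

Dialyze the regurgitant and rescreen before choosing any parent. At 1:500, the crude fluid still suppresses luminol's glow, so a responsive variety can appear silent, whatever threshold you set. Heat probably won't cure this, and a weaker dose also weakens elicitation.

Use 3.5 kDa tubing, keep the inside fraction, and verify that it no longer dims a peroxide standard. Treat rested strips at 1:100, reading beforehand and around one, three and five hours alongside water controls. Rank varieties on those increases, remembering that you will be mapping responses to the larger elicitors.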